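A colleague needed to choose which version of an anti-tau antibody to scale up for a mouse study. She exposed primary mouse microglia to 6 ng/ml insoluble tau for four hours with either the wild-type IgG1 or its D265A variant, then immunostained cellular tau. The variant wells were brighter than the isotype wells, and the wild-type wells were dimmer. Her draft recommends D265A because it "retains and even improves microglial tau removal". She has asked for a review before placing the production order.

The order should wait, because these images more probably favour the wild type for tau removal.

The draft treats tau inside a cell as tau successfully removed. During continuous exposure, however, staining is the balance between entry and destruction. Engaging Fcγ receptors promotes lysosomal breakdown, so an effective IgG1 can be expected to leave roughly one third to two thirds of control staining. D265A prevents that engagement. Its complexes appear to keep entering while being cleared poorly, which can about double the stain. The bright wells may thus show a backlog.

The decision should be rebuilt as follows.

1. Compare both versions at 0.01–10 µg/ml in three preparations, premixing with tau for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells, and use a time course to confirm a clear control signal at the endpoint.
2. Detect a distant epitope with a non-mouse antibody, and record S as above-background tau spot area per viable cell.
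3. Score net lowering within each preparation as 1 − S(version)/S(isotype). A negative score means accumulation, which is where D265A currently falls.
4. Give wild-type wells anti-CD16/CD32 from 1.5 hours before dosing, titrated up to about 3 µg/ml, and look for tau to return. The bright variant already argues against masking, since both versions share variable domains.
5. Start a bafilomycin A1 titration an hour before tau, with and without antibody. Restored staining supports a lysosomal route, but cannot separate basal from antibody-driven breakdown.
6. Verify acidic delivery using pHrodo-labelled antibody, with antibody alone as a comparison.

If these checks agree, and microglial clearance is the selection criterion, she should order the wild type. D265A would make a useful comparator. The revised draft should also say that the mechanism has little evidence beyond one neonatal culture system, and that losing a stained epitope proves neither complete degradation nor benefit in mice.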